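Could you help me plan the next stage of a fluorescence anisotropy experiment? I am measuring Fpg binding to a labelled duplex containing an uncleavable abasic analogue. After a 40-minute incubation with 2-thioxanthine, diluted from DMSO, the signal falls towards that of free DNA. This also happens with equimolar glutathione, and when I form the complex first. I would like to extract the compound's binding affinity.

Before fitting an affinity, find out whether you are destroying the zinc finger that Fpg needs to grip DNA. Bound DNA need not shield it, and equimolar glutathione slows oxidation too little to show reliably after 40 minutes.

First, submit your stock for LC-MS. DMSO can convert 2-thioxanthine into a reactive disulfide, whereas the unoxidised compound fails to inhibit at 400 µM. Repeat your titration using fresh reduced material without DMSO.

Second, record anisotropy continuously under three conditions: no reductant, equimolar glutathione and TCEP at five times the compound concentration.

Third, measure zinc release under those three conditions in a clear plate. Use 5 µM Fpg preincubated for 20 minutes with 7.5 µM unlabelled duplex, 100 µM PAR indicator and no EDTA. Follow 500 nm for an hour, with solvent and protein-free controls. Calibrate with zinc sulfate, with and without compound, and fit A(1 − exp(−kt)).

If zinc and binding decline together at matched concentrations, and TCEP preserves both, seek disulfides by non-reducing mass spectrometry. Finding them would mean your titration midpoint is not an affinity.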